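At the bottom membrane of a blood vessel cell, the regulator DLC1 can block activation of the signalling protein Rho. Whole-cell assays miss this because active Rho persists elsewhere.

Similarly, an enzyme's shape change can brighten a fluorescent ATP analog while product release dims it, which probably explains why a real step can seem missing. Both readouts merge parts that behave differently.

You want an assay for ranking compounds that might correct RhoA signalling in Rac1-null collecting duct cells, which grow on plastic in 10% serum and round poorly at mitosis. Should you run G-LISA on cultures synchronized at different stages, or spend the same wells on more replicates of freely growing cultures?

A freely growing culture is a mixture, and its unaffected members pull any localized difference toward zero.

| Readout | Change sought | Masked by |
|---|---|---|
| Whole-cell Rho | Basal inhibition | Rho elsewhere |
| Fluorescence | Shape change | Product release, probably |
| Culture lysate | Excess RhoA activity in G2 | Other phases |

Rac1 loss raises RhoA activity just before mitosis in these cells, yet mixed lysates look normal. An effective compound would seem to have nothing to correct.

Choose synchronization. Arrest both genotypes in G2 with about 9 µM RO-3306 for 16–20 hours, keeping asynchronous and double-thymidine G1/S cultures for comparison. Lyse without a release period, confirm high cyclin B1 and low phospho-histone H3, and rank compounds by how far they close the G2 gap.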